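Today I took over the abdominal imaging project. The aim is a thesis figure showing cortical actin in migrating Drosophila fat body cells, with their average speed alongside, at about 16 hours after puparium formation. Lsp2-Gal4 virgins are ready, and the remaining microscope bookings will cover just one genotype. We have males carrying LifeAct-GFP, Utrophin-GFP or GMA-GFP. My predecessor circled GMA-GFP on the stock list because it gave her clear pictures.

Clear pictures and past use cannot tell me whether the cells move normally. GMA-GFP changes their speed without obvious actin abnormalities, while Utrophin-GFP slows them and thickens the meshwork. My single cross will therefore use LifeAct-GFP, which has no significant speed effect here. I will keep the frame interval fixed, divide path length by duration, and average per pupa. Since I cannot assume it is inert, the legend will say these are speeds of reporter-expressing cells. If more bookings open, I will compare nuclear mCherry tracks with and without it.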